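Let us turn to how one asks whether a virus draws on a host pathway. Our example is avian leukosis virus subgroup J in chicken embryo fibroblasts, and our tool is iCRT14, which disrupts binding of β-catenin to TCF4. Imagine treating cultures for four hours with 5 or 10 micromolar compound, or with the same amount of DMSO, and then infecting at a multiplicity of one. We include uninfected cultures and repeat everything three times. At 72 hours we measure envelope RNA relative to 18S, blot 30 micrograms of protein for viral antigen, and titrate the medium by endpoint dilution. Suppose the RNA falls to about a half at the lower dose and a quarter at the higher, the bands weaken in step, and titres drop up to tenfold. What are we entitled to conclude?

Three days is long enough for a difference in cell number to matter, so I would size that up first. If fibroblasts double roughly every day or two, complete arrest could leave about three to eight times fewer cells than in the control, and less if the control reaches confluence. That could lower the titre, which is measured per volume of medium. However, envelope RNA is measured against 18S and the blot uses equal protein, so having fewer, equally productive cells would leave both unchanged. Your fourfold fall in RNA and weaker bands require less virus per unit of cell material. Explaining the whole tenfold titre drop by killing would mean losing about 90% of the cells, which would be obvious in the dishes and protein yields.

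A subtler possibility is that surviving cells cycle slowly, since this retrovirus establishes infection more efficiently in dividing cells. At a multiplicity of one, roughly 63% of cells receive an infectious particle initially, so blocking later spread alone would give only about a 1.6-fold reduction. Reaching fourfold would require substantially impairing the first round or expression from the provirus. Mild slowing is unlikely to do that, although strong arrest could. Counts and viability in your uninfected treated cultures would distinguish the two.

The remaining limit is specificity. These are ordinary working concentrations of iCRT14, but a dose response with one compound cannot identify its target, and none of these readouts measures TCF activity.

You can conclude that iCRT14 reduces ALV-J replication dose-dependently, and that simple cell loss does not explain the pattern. This supports a contribution from β-catenin/TCF signalling to efficient replication, without showing whether it acts directly on the virus or through the state of the cell. Confirming suppression of a TCF target gene and reproducing the effect with β-catenin knockdown would secure the pathway assignment.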